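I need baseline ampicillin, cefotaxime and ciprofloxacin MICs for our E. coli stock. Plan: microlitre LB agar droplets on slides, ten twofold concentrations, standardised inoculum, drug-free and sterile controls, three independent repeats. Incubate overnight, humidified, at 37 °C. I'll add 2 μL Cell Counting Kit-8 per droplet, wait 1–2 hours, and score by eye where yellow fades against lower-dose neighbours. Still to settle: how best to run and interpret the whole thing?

Scoring by eye could misplace a faint endpoint, but overnight growth usually goes from strong colour to background within one or two doublings of drug. Image analysis would shift a borderline call by about one dilution, which is ordinary MIC variation, so visual scoring is adequate.

Use about 10^4 CFU per droplet and a fixed development time. Cover 0.25–128 µg/mL ampicillin, 0.004–2 cefotaxime and 0.001–0.5 ciprofloxacin. Accept runs with strongly coloured growth controls and pale sterile controls. Read the lowest concentration where colour falls to the sterile level and stays there, and report the median of three repeats as the droplet MIC. For a susceptible stock, expect roughly 2–8, 0.03–0.12 and 0.004–0.03 µg/mL, respectively.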